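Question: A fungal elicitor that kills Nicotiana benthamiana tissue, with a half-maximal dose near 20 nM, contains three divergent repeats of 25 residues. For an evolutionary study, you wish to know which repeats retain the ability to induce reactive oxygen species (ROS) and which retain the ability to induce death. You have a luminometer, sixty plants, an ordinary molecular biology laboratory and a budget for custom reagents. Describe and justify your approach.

Model answer: Each repeat must be tested outside its parent protein, and a negative will be interpreted as loss of function. However, separating a segment from its surroundings can itself remove a function, conceivably by altering its folding or lifetime. Losses caused by preparation must be distinguished from losses caused by evolution.

The obvious reagents are three synthetic peptides. Evidence limited to one elicitor family shows that such peptides can induce ROS without visible death, even though the same segments kill as carrier fusions. A fully competent repeat might therefore be described as having specialised in ROS.

I would use a different format for each readout. For ROS, I would test synthetic peptides on leaf discs with luminol at 1 µM, retesting negatives at 10 µM. For death, I would express each repeat in E. coli behind His-tagged maltose-binding protein (MBP), purify it on nickel resin and infiltrate it uncleaved at 1 µM, well above the parent's half-maximal dose. Each leaf would carry identically purified MBP and the full-length fusion, with matching peptides included to reveal any format effect.

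After scoring days two to five in three independent experiments, I would call a repeat nonlethal at that dose only if its fusion, confirmed intact by mass, consistently resembled MBP while the full-length fusion killed.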